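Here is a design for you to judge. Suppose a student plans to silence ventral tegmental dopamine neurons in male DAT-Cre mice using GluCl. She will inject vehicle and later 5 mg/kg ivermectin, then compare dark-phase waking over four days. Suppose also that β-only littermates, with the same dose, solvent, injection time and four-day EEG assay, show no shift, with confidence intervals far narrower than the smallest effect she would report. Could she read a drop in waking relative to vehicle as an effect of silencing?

Yes, she could. Think about when that comparison gets us into trouble. Ivermectin can alter sleep with no working GluCl present. At 10 mg/kg i.p., male DAT-Cre mice carrying just the β subunit stay awake more and lose both NREM and REM sleep. If all you have is drug against vehicle in animals with the full channel, you will book that disturbance as something your neurons did.

Now look at her littermates. They cannot form the channel, they get her exact treatment, and their sleep stays put. Does that cover her whole window? It does, all four days. Could noise be hiding a shift big enough to explain her result? Their intervals rule that out. So the drug acting alone cannot account for the drop she would report, and the ordinary vehicle comparison answers her question.

She should go ahead as planned, with equal volumes at the same circadian time, and report the average within-mouse difference with its confidence interval as the effect of silencing.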